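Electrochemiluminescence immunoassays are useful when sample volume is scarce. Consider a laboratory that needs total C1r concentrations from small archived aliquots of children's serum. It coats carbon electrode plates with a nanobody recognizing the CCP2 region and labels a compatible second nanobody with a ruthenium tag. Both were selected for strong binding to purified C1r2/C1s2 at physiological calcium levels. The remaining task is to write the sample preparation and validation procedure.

The essential step is to release C1r with 5 mM EDTA. In serum, the C1r2/C1s2 tetramer joins C1q to form C1, and this assembly appears to conceal CCP2 epitopes. Nanobodies chosen individually against the tetramer can therefore give almost no sandwich signal in serum, whichever label is used. Retaining physiological calcium preserves the obstruction, and calculations predicting that C1 will fall apart on dilution are an unsafe guide. Chelation removes the calcium on which the complex depends.

Prepare a diluent of PBS, 0.5% BSA and 0.05% Tween-20, with 1 mL of 0.5 M EDTA in every 100 mL and no added calcium. Mix 5 µL of serum with 495 µL of diluent, and make further dilutions in it until readings lie within the calibration range. Use the same diluent for purified C1r calibrators. Where tetramer is substituted, each microgram supplies 0.52 µg of C1r.

Incubate on the blocked capture plate for two hours at 37 °C. Wash, incubate with the tagged nanobody, wash again, add read buffer and measure. Interpolate each result and multiply by its dilution factor. Pretreatment is not known to be required, but one hour in EDTA at 4 °C should be compared with direct loading during development.

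Validation begins with serum and purified C1r, each tested in the presence and absence of EDTA. An increase restricted to serum points to unmasking. Next, establish that a higher EDTA concentration adds no signal, that paired EDTA plasma gives similar values, and that successive dilutions yield consistent concentrations. Purified C1s and C1r-depleted serum should give background counts. Recovery of a spike is insufficient by itself, since added protein can be accessible while native protein is not.

These controls matter because the approach rests on limited ELISA experience with a single nanobody pair and does not guarantee accurate quantification. Binders to exposed epitopes may need no chelator, and assays of intact C1 or its function must omit it.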